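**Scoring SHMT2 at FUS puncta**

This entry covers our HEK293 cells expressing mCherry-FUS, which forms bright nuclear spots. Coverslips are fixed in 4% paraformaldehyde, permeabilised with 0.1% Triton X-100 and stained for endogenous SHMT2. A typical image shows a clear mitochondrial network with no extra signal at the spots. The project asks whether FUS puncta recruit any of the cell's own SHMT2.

Before recording a negative, show that our SHMT2 antibody stains puncta known to hold SHMT2. Skip this only if puncta already stain and knockdown confirms specificity.

1. **Prepare GFP-SHMT2 without its mitochondrial leader.** The leader would route it away from the nucleus. Keep the antibody's epitopes and confirm nuclear entry.
2. **Transfect it alone and with mCherry-FUS in your first run.** These coverslips accompany the usual controls and reveal the target's position independently of staining.
3. **Use the same SHMT2 antibody and protocol on them.** This matters most, because an antibody can label mitochondria, nucleoplasm and cytoplasmic clumps while missing nuclear puncta. Anti-mCherry is no substitute, since it may get inside while SHMT2 stays masked.
4. **Use a far-red secondary everywhere.** The tags occupy green and red.
5. **Look for staining of diffuse or cytoplasmic fusion in the cells you score.** Otherwise, a blank punctum might just mean that the construct is unrecognised.
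6. **Include faint cells and set endogenous exposures separately.** Overexpression can dwarf the native signal.
7. **Select puncta by GFP.** Selecting by antibody would skip the ones it misses. In green and far-red, subtract background and divide punctum intensity by adjacent nucleoplasmic intensity.
8. **Interpret the FUS-positive puncta.** When the antibody tracks GFP enrichment, record negative endogenous staining as "no detectable enrichment". When only GFP is enriched, record "undetermined", because the assay is blind. When the fusion stays out, record "antibody unvalidated here".
9. **If the assay is blind, change it and retest.** Options include another fixative, permeabilisation or antibody, or tagging the endogenous gene. None is a proven cure.

Never cite the truncated fusion as proof of native recruitment or FUS binding, since it tests detectability only. This precaution rests on slender qualitative evidence, and the failure's cause and frequency are unknown, so judge each antibody by its own control.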